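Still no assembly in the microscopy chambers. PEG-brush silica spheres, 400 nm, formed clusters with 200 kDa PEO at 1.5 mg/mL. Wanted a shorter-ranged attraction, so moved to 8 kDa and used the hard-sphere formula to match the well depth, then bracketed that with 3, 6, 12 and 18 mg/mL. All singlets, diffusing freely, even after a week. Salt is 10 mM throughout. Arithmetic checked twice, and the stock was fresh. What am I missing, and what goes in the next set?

Most likely the dose is still far too low, because the hard-sphere formula leaves out the brush. The 8 kDa coil has a radius of about 4 nm, against roughly 25 nm for 200 kDa, so the attraction now acts over distances comparable to the soft brush. Small coils probably also enter the brush, weakening depletion further. With a Debye length of 3 nm, residual silica charge could cancel much of what remains. The real well is therefore far shallower than calculated, and waiting won't help. PEG-grafted particles can need tens of times the long-chain mass concentration, which suggests roughly 60 to 100 mg/mL here, though your brush may differ.

The next set should contain:

- An 8 kDa series at 25, 50, 75, 100, 125 and 150 mg/mL in 10 mM salt, from a 300 mg/mL stock, to test whether more polymer is enough.
- The same series plus 18 mg/mL in 100 mM salt. A much lower threshold would implicate charge, while little change would point to the brush.
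- A 35 kDa series at 2.5, 5, 10 and 20 mg/mL. This is the best bet for distinct clusters, and still cuts the range nearly threefold.
- Controls with 200 kDa at 1.5 mg/mL, and with no polymer at each salt level.

The 8 kDa coils overlap at around 50 mg/mL, where dilute formulas fail, so locate the threshold by observation, then step finely around it, since short-ranged attractions go quickly from singlets to gels or bulk separation. Check after an hour and overnight, including the chamber floor, and confirm that any clusters disperse on dilution.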